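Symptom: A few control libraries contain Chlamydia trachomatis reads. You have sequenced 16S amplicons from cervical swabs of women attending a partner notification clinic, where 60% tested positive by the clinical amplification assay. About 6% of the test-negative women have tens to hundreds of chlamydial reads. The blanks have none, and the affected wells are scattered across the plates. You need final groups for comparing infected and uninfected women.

Likely cause: The diagnostic missed these infections. Its better detection limit does not justify deleting the reads, because that limit applies only to what reached its tube. Another swab can collect organisms that the diagnostic swab did not.

Check: The expected infected fraction among negatives is p(1−Se)/[p(1−Se)+(1−p)Sp], where p is prevalence, Se is clinical sensitivity and Sp is specificity. At 60% prevalence and near-perfect specificity, sensitivities of 90% to 98% give about 13% to 3%. Your 6% fits.

Remedy: Run replicate C. trachomatis qPCR on separately extracted cervical specimens, and endometrial specimens if available. Include blanks and women negative by both methods. Reclassify confirmed women as infected, and keep their original labels for a sensitivity analysis. Leave positive diagnoses unchanged even when reads are absent, since sequencing misses many infections.

What to expect: Most should confirm, although the evidence for this is limited. Similar qPCR positivity in the double-negative women would undermine the confirmation. Suspect contamination when prevalence is low, blanks carry comparable reads, or reads follow high-burden neighbors.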